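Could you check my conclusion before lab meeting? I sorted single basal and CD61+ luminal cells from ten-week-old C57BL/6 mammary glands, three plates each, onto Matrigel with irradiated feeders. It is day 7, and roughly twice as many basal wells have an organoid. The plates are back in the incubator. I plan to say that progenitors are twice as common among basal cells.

Hold that claim, because clone size alone could produce your gap. Luminal progenitors often make clones too small to see, so expect inspection to miss about half.

Dissociate every well separately today, including the apparently empty ones, and replate each into a colony assay with feeders, 10 µM Y-27632 and 5% oxygen. Plate whole harvests unless the clone is large. After 6–7 days, divide colony-yielding wells by assayed wells to get frequency. Present output per clone, meaning colonies divided by the fraction plated, as a separate result.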